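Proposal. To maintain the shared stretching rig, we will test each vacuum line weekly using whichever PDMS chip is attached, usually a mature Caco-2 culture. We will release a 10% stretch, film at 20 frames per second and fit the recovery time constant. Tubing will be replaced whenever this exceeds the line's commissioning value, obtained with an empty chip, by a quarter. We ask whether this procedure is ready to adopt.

Review. Not quite, because it assigns the response time of a whole assembly to one component while another component changes. Even a very compliant addition can delay recovery, since contributing little stiffness doesn't mean dissipating little energy. The addition here is the epithelium. Sound lines carrying healthy cultures could fail your test, while lines carrying damaged cultures pass, and you would replace tubing to no purpose.

A mature epithelium can take the time constant from about 0.7 s to 1.0 s, well past your limit, even when static stretch looks unchanged. Damping by the tissue is the probable explanation. Reports from other labs are mixed, so establish the size on this rig. Measure several releases on a few mature chips, trypsinize for about an hour, confirm cell removal, and measure again without touching the pneumatics.

For weekly maintenance, keep one cell-free reference chip and use it on every line, including for the commissioning values. If the stripping test shows a difference beyond scatter, log the cultures' times separately. Their excess over their own cell-free baselines can then serve as a contact-free measure of tissue integrity.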